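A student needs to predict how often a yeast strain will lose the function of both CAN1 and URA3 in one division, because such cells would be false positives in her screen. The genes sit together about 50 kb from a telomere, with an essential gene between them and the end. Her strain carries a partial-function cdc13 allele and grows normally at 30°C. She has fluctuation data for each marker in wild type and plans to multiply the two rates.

Multiplication assumes that all divisions carry equal risk. With imperfect capping, most cells grow normally while a few expose long, hypermutable single strands.

Let p be the fraction of surviving divisions that expose the markers, and h their relative mutability when exposed. A baseline rate a becomes (1 − p)a + pha, or a[1 + p(h − 1)].

Neighboring markers share exposure. If they mutate independently within each class of division, baseline rates a and b give a double rate of ab[1 + p(h² − 1)].

For illustration, p = 0.01 and h = 300 raise single rates fourfold but the double rate about 900-fold. Even multiplying correctly measured mutant rates would predict only sixteenfold.

Because fewer tracts reach farther inward, p falls with distance. Expect single rates around fourfold higher at 50 kb, twofold just past 70 kb, and normal by about 90 kb, although support comes from only one allele and arm.

Single rates cannot separate p from h, so she should move the pair well beyond 90 kb. She can verify baseline rates there with twelve or more cultures per strain, grown at 30°C and selected at 23°C, solving μ = f/ln(Nμ) for mutant frequency f and final cell number N.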